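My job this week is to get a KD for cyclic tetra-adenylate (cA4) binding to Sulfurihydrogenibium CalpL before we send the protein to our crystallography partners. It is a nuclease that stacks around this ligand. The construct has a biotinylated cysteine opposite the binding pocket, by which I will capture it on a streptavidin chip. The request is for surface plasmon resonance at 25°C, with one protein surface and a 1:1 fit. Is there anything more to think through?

CalpL with cA4 makes me think about how the protein is attached. When it is amine-coupled at high density, randomly oriented neighbours assemble into an active nuclease and cut the bound ligand. The fit takes the release of products for dissociation, and the KD ends up about 50 times too high. That is the setting in which I would thin out the surface and compare against a non-cleavable analogue.

My protein will not be randomly coupled, though. Every molecule will be held by the biotinylated cysteine on the side away from the pocket. For this very protein and ligand, that tether gives the same tight KD as sparse amine coupling, so the request is fine as written.

I will capture the protein on one surface and run ordinary single-cycle kinetics, with eight cA4 concentrations climbing threefold to 189 nM. I will use 120 s injections and a 600 s dissociation at 30 μl/min. Then I will double-reference, fit the 1:1 model and send that KD to our partners with the protein.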